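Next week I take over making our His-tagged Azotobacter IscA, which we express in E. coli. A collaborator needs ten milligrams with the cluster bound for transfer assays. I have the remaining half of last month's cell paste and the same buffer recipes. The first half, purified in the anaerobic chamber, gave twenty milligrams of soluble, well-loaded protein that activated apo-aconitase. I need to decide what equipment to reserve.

Is there any reason to change the routine? I'd question the chamber if this were an untested carrier, or if the protein came out of solution there. His-tagged mouse ISCA1 can do that, while staying soluble and keeping a transferable cluster in air. Even for that protein, accounts from different labs are mixed, so the thing to check is how one's own construct behaves.

I already have that answer. The other half of this very paste went through the chamber in these buffers and gave twice what I need, soluble, loaded and active. There is no loss for a bench purification to fix. It would use up cells and give oxygen a chance to change the cluster.

I'll reserve the chamber, degas the buffers ahead of time and follow last month's procedure. Afterward I'll record the UV-visible spectrum in a sealed cuvette, measure protein, iron and sulfide, and compare them with the previous batch as ordinary quality control. If they agree, I'll freeze the protein in sealed vials and send it with a note to run the transfers anaerobically.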